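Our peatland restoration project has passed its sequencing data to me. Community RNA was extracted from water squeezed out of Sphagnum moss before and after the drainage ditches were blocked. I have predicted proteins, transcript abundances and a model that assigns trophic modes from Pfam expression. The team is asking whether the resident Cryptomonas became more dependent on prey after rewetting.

Most people would pull out the species with one respected database, then vary the identity threshold to test the answer. I am tempted too, but no threshold supplies a missing reference gene. Its transcripts can register as zeros, enough to invent a response to rewetting or mask one.

So I need parallel runs with PhyloDB and EukProt. I'll inspect both for my species, supplement missing local taxa and see whether they rely on the same transcriptomes, since that would make agreement less persuasive. Search settings, model features, zero filling and the training scaler will stay fixed. Profiles below the completeness threshold get marked as insufficient data.

With the two timelines lined up, any change appearing in only one stays unresolved while I compare contigs and detected features. Even matching calls need a biological check, so I'll total each bin's expression by KEGG pathway and weigh photosynthesis against digestion and related catabolism. If everything fits, the team gets a predicted shift to test with a grazing assay.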